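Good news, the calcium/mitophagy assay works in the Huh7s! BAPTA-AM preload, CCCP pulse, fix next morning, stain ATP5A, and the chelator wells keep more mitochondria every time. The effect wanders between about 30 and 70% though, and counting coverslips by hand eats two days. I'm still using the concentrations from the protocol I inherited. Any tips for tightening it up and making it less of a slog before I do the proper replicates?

An effect in the same direction every time is a good start. Before the replicates, check your inherited BAPTA-AM dose, since even 10 µM can stall general autophagy and preserve mitochondria that way. Try 5 µM, though the window may differ in Huh7s. Blot LC3-II with and without bafilomycin A1 (200 nM, two hours) for vehicle and each candidate dose, with and without CCCP. Flux is the loading-normalised rise with bafilomycin. If only doses that suppress it protect, chelation can't show a mitophagy-specific role.

I'd move to a 96-well imaging plate with automated analysis, and spend one plate optimising the doses. Cross 0, 2.5, 5, 10 and 20 µM BAPTA-AM with 0, 5, 10 and 20 µM CCCP in triplicate, keeping your current timings and including the inherited condition. Pick a pair where clearance is strong, nuclear counts hold up and flux stays close to vehicle, even if protection is smaller.

My first suspect for the wandering is BAPTA-AM loading, since doses on the steep part of a curve magnify small errors. Moisture hydrolyses the stock, so use single-use aliquots in dry DMSO, dilute just before use, and load for a timed 30 minutes in serum-free medium with 0.02% Pluronic F-127, including for the flux blot. Next is CCCP, whose potency depends on serum, so keep the serum lot, pulse length and washes constant. Then standardise seeding density and passage range. Your old counts can help here: if clearance with CCCP alone varies between runs, look at the CCCP and cells, and if only the chelator wells vary, look at loading.

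For counting, add Hoechst and a whole-cell stain, and take about nine fields per well at 20x with fixed exposure. In CellProfiler, measure ATP5A area and background-subtracted integrated intensity per cell, because area alone falls when mitochondria cluster. Check the pipeline against a set you've already counted. If you have no automated stage, the same analysis on coverslip images will still save most of those two days.

For the proper replicates, lock the protocol, fill the edge wells with PBS, and normalise each CCCP group to its own no-CCCP control. Run three or four independent experiments, treating each as one replicate. Check once with TMRE that BAPTA-AM doesn't blunt depolarisation or speed recovery after washout, and include bafilomycin to confirm that the loss is lysosomal. A blot for a matrix protein such as HSP60 would be a good independent confirmation.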